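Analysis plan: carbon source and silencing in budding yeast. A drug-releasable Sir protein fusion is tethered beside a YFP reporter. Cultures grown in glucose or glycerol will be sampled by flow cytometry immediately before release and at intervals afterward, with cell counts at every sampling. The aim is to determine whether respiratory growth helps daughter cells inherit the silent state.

We will compare inheritance only if whole YFP distributions match before release, because nutrients can alter initial silencing itself. Whether they do so here is unknown. The off gate will be fixed at the 99th percentile of YFP-negative cells. With matching baselines, retention will be the final off fraction divided by the initial off fraction, compared by doublings and hours. With shifted baselines, we will report altered initial silencing and leave inheritance unresolved, since division cannot make different starting chromatin equivalent. Stronger silencing at a native locus will not override this rule.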